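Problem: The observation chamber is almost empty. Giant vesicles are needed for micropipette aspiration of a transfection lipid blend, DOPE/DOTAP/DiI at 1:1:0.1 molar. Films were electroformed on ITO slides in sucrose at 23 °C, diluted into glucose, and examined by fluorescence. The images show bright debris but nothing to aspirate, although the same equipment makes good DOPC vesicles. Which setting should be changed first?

Giant vesicles grow only from bilayers that can separate, so a fluid film is not enough. At about 5 mol%, an aromatic dye such as DiI promotes connections between DOPE/DOTAP bilayers from roughly room temperature upward. Plasma treatment and a stronger field will not rescue the preparation by themselves.

**Remedy: Swell for three hours with the chamber at 3 ± 1 °C**, where the complete blend is lamellar. Use nitrogen-plasma-cleaned slides, a 1 mm spacer, and 150 mM sucrose. Over successive cold runs, raise the AC amplitude from your DOPC setting, watching that the vesicles stay large enough to aspirate. Transfer into osmotically matched glucose over avidin-coated glass, allow 30 minutes at 20 °C, and score only what has sunk. Finished vesicles can be viewed at room temperature.

If the bottom is still bare, measure the temperature of the swelling chamber itself before changing the coating.

This remedy is empirical, and its structural explanation is inferred. You can check it for your blend by repeating a successful run with the cooling off.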